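Anyone sequencing avian reovirus might assume that a culture-adapted control shows how many viral reads to expect. After the same cleanup, however, field isolates yield far fewer, probably because host material comes along. The control, possibly helped by higher titer, makes them look better than they are.

Forecasts inherit the advantages of whatever they were calibrated on.

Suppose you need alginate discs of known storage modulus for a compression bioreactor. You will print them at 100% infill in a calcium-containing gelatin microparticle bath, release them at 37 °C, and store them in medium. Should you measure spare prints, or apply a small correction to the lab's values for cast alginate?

Correcting old values assumes that two preparations are nearly alike, and so tends to hide their differences. Castings are the favoured control here, since prints may enclose particles that melt into voids. You could overestimate stiffness, and hence the stress applied.

In GelMA, this printing route can lower the modulus over 16-fold, far beyond modest corrections, probably through such voids. Alginate gels differently, so its loss is only suspected and needs measuring.

1. Print three independent batches, and cast the same ink.
2. Remove the bath and equilibrate both sets in medium.
3. Measure both under identical conditions at 37 °C.
4. Use the printed modulus, and recheck it when the lot or bath changes.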